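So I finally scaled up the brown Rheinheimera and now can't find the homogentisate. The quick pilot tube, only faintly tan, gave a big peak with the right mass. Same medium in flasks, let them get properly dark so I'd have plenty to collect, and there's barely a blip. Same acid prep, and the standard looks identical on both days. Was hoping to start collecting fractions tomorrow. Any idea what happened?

You most likely grew the flasks past the peak, so harvest the next batch at the first faint tan, like your pilot. The brown pigment is made from homogentisate as it oxidises and polymerises, and colour lags behind, so the free compound can be almost gone while a culture is still darkening. Flasks also tend to be better aerated than tubes, and peptide-rich media turn alkaline with age, both of which speed the loss. Your unchanged standard suggests the instrument is fine.

To check today, measure the broth pH, then spike some dark supernatant with standard, prep it immediately and run it beside an unspiked portion. Good recovery means the homogentisate was already gone at harvest. Poor recovery points to the less likely problem of loss during the prep, either by rapid oxidation or on the precipitating pigment. In that case, dilute the sample, confirm that it really reaches pH 2 to 3, and try again. Reducing agents won't turn the polymer back into monomer, so keep the dark batch only if you want pigment.

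I'd start new cultures today, with two or three staggered inoculations so that one is ready at a civilised hour. Match the pilot's inoculum and temperature, and use fuller flasks or gentler shaking, though not static ones, since making homogentisate also needs oxygen. Go by colour rather than the pilot's clock time, and don't leave a tan flask overnight, as that can be enough to lose most of it. The exact window for your strain is uncertain, so inject a sample every two hours or so as the first tint approaches. Harvest at that tint, holding on only while injections show the peak still climbing. If the yield is low, try 1 to 2 mM extra tyrosine and 50 mM MES at pH 6.5 in a side flask, as growth may change. The safest fallback is simply to pool lots of tubes grown exactly like the pilot.

At harvest, chill, spin out the cells, acidify straight away and spin again. Load only a small test injection first, collect fractions on ice in acidic mobile phase, shield them from light and freeze them promptly.

Tomorrow is still possible if the pilot turned tan overnight. Otherwise, use the day to set your collection window with the standard.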